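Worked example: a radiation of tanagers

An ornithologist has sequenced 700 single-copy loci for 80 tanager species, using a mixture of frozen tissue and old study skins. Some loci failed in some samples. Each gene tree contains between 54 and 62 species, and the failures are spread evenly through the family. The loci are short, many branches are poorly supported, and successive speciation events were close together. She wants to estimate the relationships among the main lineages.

A hasty tree built by counting all quartets equally would give doubtful branches as much say as reliable ones. Hybrid weighted ASTRAL is the usual remedy, and a brief look at occupancy tells us whether it suits.

Its advantage over ASTRAL-III can reverse when scattered absences reach roughly 80% per gene, a tentative boundary. Such data call for Asteroid and unweighted ASTER alongside ASTRAL-III, which may itself falter above 90%. Loci confined to particular clades favor support-weighted ASTRID.

These trees, however, retain 54 to 62 of 80 species. Only about a quarter to a third are absent, with no concentration by lineage. That is comfortably within the 20–60% range where weighting helps, so the usual analysis goes ahead.

Estimate aBayes supports on the gene trees, retaining branch lengths and leaving weak branches uncollapsed. Rescale each support s to (3s − 1)/2, so that 0.8 becomes 0.7. Run hybrid weighted ASTRAL and report its tree. As a routine check, run the much faster weighted ASTRID and note any clades that differ.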